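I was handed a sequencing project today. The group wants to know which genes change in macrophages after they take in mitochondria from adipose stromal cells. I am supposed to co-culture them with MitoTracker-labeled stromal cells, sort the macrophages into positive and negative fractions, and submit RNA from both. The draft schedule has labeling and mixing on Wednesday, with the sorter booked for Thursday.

I should label on Tuesday, wash extensively, and give the attached donors 24 hours in dye-free medium, then wash them twice at Wednesday's harvest. Everything downstream depends on what makes a macrophage positive. Donors that have only been rinsed still leak dye, so I could end up sorting macrophages by how well their own mitochondria stain, and my gene list would describe that. I can't assume a day suffices on a sensitive sorter. Before sequencing, I'll check that macrophages kept beneath rested donors in a 0.4 µm insert stay at baseline.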